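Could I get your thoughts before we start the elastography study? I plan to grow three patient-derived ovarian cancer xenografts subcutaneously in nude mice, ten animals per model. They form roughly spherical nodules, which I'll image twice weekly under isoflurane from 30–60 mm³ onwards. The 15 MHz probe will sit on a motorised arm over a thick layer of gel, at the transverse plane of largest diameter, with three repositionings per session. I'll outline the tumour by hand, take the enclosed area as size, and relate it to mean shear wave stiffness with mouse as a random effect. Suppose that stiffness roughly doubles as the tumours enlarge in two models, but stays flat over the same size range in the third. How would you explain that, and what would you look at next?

Let's first walk through what touches the tumour. The probe could compress and stiffen it, but the motorised arm and thick gel keep that load small. Gel can cool it, and isoflurane changes temperature and perfusion. With warmed gel and a heated stage, those effects should be far short of twofold, and all three models share them.

Could our outlined area misrepresent size? For roughly spherical nodules, the largest section tracks volume well. Outlining errors would add scatter, but could hardly create a doubling or erase one.

We should also consider that nodules only 4–5 mm across blend with their surroundings in the stiffness map, so stiff ones read low at first. The flat model, covering the same sizes, argues against a universal size artefact. It is a weaker control if it is as soft as the surrounding tissue, so we should compare starting values and tumour cores before treating the doubling as exact.

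The likeliest explanation is a real difference in how the models grow. Two probably accumulate collagen-rich, contractile stroma, while the third expands mainly by adding tumour cells, with little change in composition. Next, we should collect small and large tumours from each model and stain the imaged plane with picrosirius red and for alpha-smooth muscle actin, scoring cellularity and necrosis too. We would expect stroma and collagen to rise with stiffness in the first two and stay level in the third. Indenting a few fresh samples would confirm the size of the change.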